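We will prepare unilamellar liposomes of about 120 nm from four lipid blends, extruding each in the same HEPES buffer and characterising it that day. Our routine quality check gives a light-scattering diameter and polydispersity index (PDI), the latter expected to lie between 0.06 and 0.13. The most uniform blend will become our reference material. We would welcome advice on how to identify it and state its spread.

Review. Fusion during storage is the usual concern, but same-day measurement leaves little time for it. My concern is that the only measure of spread on hand is inferred from a signal pooled over all the particles. When some members of a population contribute far more signal than others, the faint ones can vary almost unnoticed, while a few bright ones inflate the apparent variation.

Here small liposomes are faint and clumps are bright. This is probably why, among polymer vesicles, a PDI below 0.1 can conceal a broad mixture, and a batch at 0.08 can be less uniform than one at 0.13. I suspect the same of liposomes, in which case you could adopt the wrong reference.

Do not call a blend narrow from its PDI, or quote √PDI as its width. Examine all four by cryo-TEM for small particles and multiple bilayers. Then record small-angle X-ray scattering to below q ≈ π/R, where R is the mid-membrane radius. Fit a vesicle model suited to lipid bilayers, with separate distributions for radius and thickness, and allow for instrumental smearing. Choose the blend with the smallest radius standard deviation relative to its mean. Without X-ray access, obtain that ratio from several hundred imaged liposomes per blend.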